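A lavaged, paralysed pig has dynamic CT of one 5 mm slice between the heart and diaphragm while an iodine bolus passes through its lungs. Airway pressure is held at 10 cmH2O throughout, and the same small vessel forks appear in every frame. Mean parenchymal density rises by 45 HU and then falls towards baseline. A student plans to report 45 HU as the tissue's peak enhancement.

**How do such readings arise?** Each frame measures whichever tissue occupies the plane. During inspiration in pigs, denser lung from nearer the hila slides in, making an observed density fall conservative.

**Does that affect this run?** No. Pressure is constant and the landmarks stay put, so the tissue is unchanged. Subtract baseline from peak as usual and report 45 HU.

**What if tidal ventilation resumed?** Tissue would then cross the plane. Because laboratories report differing gradients, you would check yours in three simultaneous adjacent slices before interpreting within-breath changes.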